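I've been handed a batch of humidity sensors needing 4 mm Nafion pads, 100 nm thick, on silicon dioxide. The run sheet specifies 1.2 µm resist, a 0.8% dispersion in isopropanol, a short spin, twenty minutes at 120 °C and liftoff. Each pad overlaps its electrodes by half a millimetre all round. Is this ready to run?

Alignment would be the usual concern, but half a millimetre of overlap easily covers it. What gives me pause is that the stencil seems sized for the coating after its solvent has gone. Separation probably has to happen earlier, while the material can still flow off the walls. Walls that are under liquid at that stage may end up beneath a continuous film.

How much liquid have I got? At roughly 0.3% by volume, 100 nm implies over 30 µm, which dwarfs 1.2 µm. I could lose pads when the unwanted film peels away.

I can't say the sheet will fail, since the minimum height is unknown. Still, what experience there is with Nafion favours wells on the order of a hundred times the dry thickness. I'll change to 15–20 µm AZ 4620 and run a coupon first, checking that it strips after baking and leaves separate pads. I'll also measure inside the pads, since wells may hold extra dispersion, and adjust the dilution to reach 100 nm.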